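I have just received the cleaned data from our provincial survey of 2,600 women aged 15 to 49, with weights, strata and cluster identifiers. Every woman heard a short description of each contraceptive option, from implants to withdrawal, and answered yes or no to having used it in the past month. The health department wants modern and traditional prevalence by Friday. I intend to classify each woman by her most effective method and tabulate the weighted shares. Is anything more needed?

Your plan is sound. The thing I look for in these surveys is whether women had to volunteer their methods in response to an open question. When they do, substantial modern use can be missed, and naming each method can double implant and injectable reports in some settings. The modern gain can rival the traditional gain when every method is counted, and it tends to be the larger one under your coding rule. All your respondents were asked about every option, so that source of omission is absent and you can proceed normally.

1. Fix the classification before tabulating. For example, count withdrawal and periodic abstinence as traditional, and list the methods you count as modern.

2. Assign each woman to her most effective reported method. Someone reporting both an injectable and withdrawal is a modern user, and someone answering no throughout is a nonuser.

3. For each category, divide the sum of its members' weights by the sum of weights for all women in the analysis. Confirm that modern use, traditional use and nonuse total 100 percent.

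4. Calculate 95 percent confidence intervals using the weights, strata and clusters.

5. State the counting rule beneath the table. Your traditional figure covers women using only traditional methods. If the department wants any traditional use, add the share using both kinds.

6. Send the estimates without an upward adjustment, and include the question wording and reference month. Describe them as self-reported, since direct questions can also draw some overreporting.

Research on the size of wording effects is mixed, and the pattern may not hold in your province. If anyone later wants to compare your figures with a survey that used only an open question, check the difference locally by piloting that question followed by your full list. Friday's table can be produced from the data you already have.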